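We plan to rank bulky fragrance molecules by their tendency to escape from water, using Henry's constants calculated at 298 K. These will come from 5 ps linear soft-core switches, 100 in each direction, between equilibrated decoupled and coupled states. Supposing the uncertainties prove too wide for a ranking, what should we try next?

Look for a step that needs more time than the protocol allows. Anything hurried through a sudden reorganisation completes it late and wastes work, which makes free energies harder to recover. For you, that step is clearing water from the fragrance molecule's interior. Insertion work comes out high, and because Henry's constants depend exponentially on free energy, modest errors could reorder your list.

I would add enveloping distribution sampling to the existing soft cores. With negative s and a shifting offset, water that overstays increases the coupling and is pushed out sooner.

Find the mean μ and standard deviation σ of U_B − U_A in both end states. Use the offset E(λ) = (1−λ)μ_A + λμ_B and, initially, s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B). Check that dissipation falls against a linear pilot. Keep the offset's contribution in the work, and add E(1) to the A-to-B Bennett estimate before converting it to a Henry's constant.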